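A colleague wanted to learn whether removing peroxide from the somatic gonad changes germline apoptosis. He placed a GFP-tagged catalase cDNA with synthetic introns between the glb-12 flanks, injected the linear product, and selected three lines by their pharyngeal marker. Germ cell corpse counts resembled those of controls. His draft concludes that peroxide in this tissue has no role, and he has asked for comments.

The conclusion is premature because the catalase was probably missing from the tissue. Somatic gonad expression from these flanks depends on native glb-12 introns, which synthetic ones cannot replace. He should reinject the same cassette at 25 ng/µL with the marker and three purified genomic PCR fragments, each at 2–6 ng/µL, spanning intron 1, introns 2 plus 3, and intron 4. Since the resulting expression level is uncertain, he should check gonadal GFP against his original lines, then recount corpses in clearly expressing animals.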